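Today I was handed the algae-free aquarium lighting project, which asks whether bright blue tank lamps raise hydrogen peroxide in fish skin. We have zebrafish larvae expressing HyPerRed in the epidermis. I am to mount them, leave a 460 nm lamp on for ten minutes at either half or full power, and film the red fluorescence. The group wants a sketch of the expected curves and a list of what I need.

Blue light bleaches HyPerRed continuously, while oxidation can only about double its brightness. So I'll sketch a brief shoulder and then a decline, with full power lowest even if it makes more peroxide. A two-minute shoulder is only a guess from limited yeast evidence, and I'll time it in larvae.

Above all, I need larvae expressing insensitive C199S, filmed identically at both powers. I'll scale each cell to its pre-lamp brightness, then divide sensor values by the C199S average at that power and moment. If the sensor fades less, the quotient exceeds 1, and that is my peroxide signal.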